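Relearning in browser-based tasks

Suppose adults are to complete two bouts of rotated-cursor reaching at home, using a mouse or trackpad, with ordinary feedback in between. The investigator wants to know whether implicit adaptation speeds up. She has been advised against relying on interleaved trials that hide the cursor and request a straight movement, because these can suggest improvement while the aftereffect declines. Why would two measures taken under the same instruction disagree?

The decline is better understood than the improvement. Online, as in the laboratory, adults show smaller second aftereffects following washout with feedback. That feedback itself suppresses later adaptation, and a long spell of accurate feedback weakens even a first exposure.

Interleaved probes can nonetheless show a small early gain, an observation that rests on marginal effects identified in hindsight. Its cause is unsettled. People aim further from the target early in relearning, so occasionally forgetting to abandon that aim would inflate the second probe curve more than the first. Leftover adaptation, or savings in a different implicit process, could also produce it. A faster probe rise therefore does not establish implicit savings.

To measure recalibration under any of these accounts, program a clamp, so that the cursor tracks the distance moved but travels 15° off target regardless of movement direction. Explain that it should be ignored and that every movement should go straight to the target.

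Define a cycle as one movement to each of four targets. Begin with 10 cursor-free cycles and 10 normal ones. Present 100 clamped cycles, then 10 cursor-free cycles for the aftereffect. Next allow 60 cycles of washout, reversing the clamp until median direction has remained within 5° of the target for six cycles and finishing with at least 30 normal cycles. Present the clamp and aftereffect blocks again, using timed screens to keep pauses equal. Contrast the bouts at cycles 3–7, over the final ten clamped cycles, and at the opening aftereffect cycle.

Hiding the cursor throughout washout is no shortcut. It produces almost no attenuation, but leaves adaptation behind that can pass for savings. Keep the feedback washout, and have the website randomly assign some participants to a single exposure preceded by matched normal-cursor practice. Judge the effect of prior exposure against that group.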